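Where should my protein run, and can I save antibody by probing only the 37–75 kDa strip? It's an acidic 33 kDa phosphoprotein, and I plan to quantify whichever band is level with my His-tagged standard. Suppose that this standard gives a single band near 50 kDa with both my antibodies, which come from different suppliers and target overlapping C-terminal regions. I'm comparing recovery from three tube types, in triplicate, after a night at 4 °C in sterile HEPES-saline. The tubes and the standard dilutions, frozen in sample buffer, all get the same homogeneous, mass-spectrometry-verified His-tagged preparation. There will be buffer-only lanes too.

SDS is meant to give every protein a similar charge per unit mass, but acidic, phosphorylated chains often bind it poorly and migrate slowly. An apparent mass near 50 kDa is therefore plausible for this 33 kDa protein, with the His tag adding a little. Since the standard and the samples are the same preparation, any effect of charge or tag applies equally to both.

The two antibodies recognize overlapping regions, so they could share a cross-reaction, and their agreement would be weak evidence of identity in a lysate. Here, however, the material is homogeneous and verified by mass spectrometry, leaving no credible second protein to account for the band. Handling can introduce keratin, which runs within this strip, but a signal from contaminated buffer should also appear in the buffer-only lanes.

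The overnight incubation could matter if it changed mobility. Dephosphorylation or proteolysis would require an enzyme, and purified protein in cold, sterile HEPES-saline offers little source of one. HEPES and ordinary saline do not modify the chain appreciably under these conditions or seriously disturb electrophoresis. Any noncovalent aggregates that reach the gel should be dispersed by the sample buffer.

The tube walls can adsorb protein, which weakens the band without moving it, and that loss is precisely what is being measured. The standards also touch plastic, but the detergent in their sample buffer suppresses adsorption and protects them through freezing, so they should not suffer a parallel loss that hides the effect. The dilution series provides the calibration, and triplicates show the scatter from pipetting and transfer.

Finally, cutting the membrane discards any fragments or oligomers outside the window. Neither is expected in quantity, and neither would count toward recovery of the intact protein. A 50 kDa band lies comfortably clear of both cut edges.

The protein should run near 50 kDa, level with the standard. Probe only the 37–75 kDa strip and quantify that band as planned.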